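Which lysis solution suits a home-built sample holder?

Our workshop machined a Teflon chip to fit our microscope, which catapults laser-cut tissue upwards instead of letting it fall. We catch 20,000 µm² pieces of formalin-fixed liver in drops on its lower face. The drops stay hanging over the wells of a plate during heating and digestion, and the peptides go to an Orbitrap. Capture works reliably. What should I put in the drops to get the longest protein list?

Most people would reach for 0.1% dodecyl maltoside in 100 mM TEAB, but start with roughly 13 µL of 25 mM TEAB and no detergent. However the tissue arrives, your drops still hang from Teflon, which probably adsorbs little protein. Expect detergent to shorten your list even at low doses, as well as making the drops less secure. Reports from different labs are mixed, so test your holder with and without it, using at least five equivalent liver pieces each and searching the two groups independently.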